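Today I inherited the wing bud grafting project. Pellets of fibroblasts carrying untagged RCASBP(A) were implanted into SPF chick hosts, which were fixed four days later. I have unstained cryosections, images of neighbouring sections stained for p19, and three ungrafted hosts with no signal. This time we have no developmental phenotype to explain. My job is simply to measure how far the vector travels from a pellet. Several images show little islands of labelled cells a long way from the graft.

Those islands would set my maximum distance, so I need to know whose Gag they contain. SPF embryos commonly express it from endogenous proviruses, in patches just like small infected clones. The three blank hosts don't help much, since flockmates vary. Neither would a blank opposite wing, or restaining for the co-expressed p27. The sparse evidence concerns heads, so I can't assume any rate for wings.

What belongs only to our vector? Its envelope is subgroup A, and the endogenous ones are E. I'll put chicken anti-A antiserum on the spare sections overnight at 4°C, starting at 1:5000, followed by fluorescent anti-chicken IgY.

That reagent is thinly validated, so I'll titrate it first on known infected and ungrafted tissue, with a secondary-only slide for host IgY. I'll also stain every fifth section from more ungrafted embryos, looking for Gag-positive tissue that should prove envelope-negative. My fallback is an in situ probe against the A-specific parts of gp85.

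Only envelope-positive islands will enter my distance measurements.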